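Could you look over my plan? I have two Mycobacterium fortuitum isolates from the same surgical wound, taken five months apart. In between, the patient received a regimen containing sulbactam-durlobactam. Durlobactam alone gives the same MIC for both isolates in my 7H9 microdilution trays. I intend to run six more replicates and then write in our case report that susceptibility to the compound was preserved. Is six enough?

Spend that effort on agar dilution instead. In the related species M. abscessus, losing the penicillin-binding protein PonA1 can raise the durlobactam agar MIC more than sixteenfold while the broth MIC doubles at most. More trays would not reveal resistance of that kind. The evidence comes from one M. abscessus strain background, so you will need to check whether your species behaves similarly.

Prepare 7H10 agar in 48-well plates with doubling concentrations from 1 to at least 128 mg/L, plus drug-free wells. Adjust both isolates and a susceptible reference to an OD600 of 0.05, and spot 15 µL per well. Start with five days at 37 °C, validating those conditions for M. fortuitum and agreeing beforehand how to score haze and single colonies.

Read the lowest concentration without visible growth, and divide the later MIC by the earlier one. An independently repeated ratio of four or more indicates reduced susceptibility, although it is not a clinical breakpoint. If you find one, sequence both isolates to confirm relatedness and inspect ponA1. Until then, leave "preserved" out of the report.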